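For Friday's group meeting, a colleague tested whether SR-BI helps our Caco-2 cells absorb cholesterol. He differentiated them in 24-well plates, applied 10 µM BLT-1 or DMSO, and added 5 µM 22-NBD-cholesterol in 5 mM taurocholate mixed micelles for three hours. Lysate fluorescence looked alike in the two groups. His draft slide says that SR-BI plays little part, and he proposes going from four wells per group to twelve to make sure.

The slide's conclusion should be withdrawn. A reading near 100% of DMSO is expected from this probe even when SR-BI is active, and twelve wells would only tighten that null. With 21-methylpyrenyl-cholesterol, the same treatment should leave under 40% of control uptake.

His next plate should compare the two probes. Keeping his concentration and timing, he should test lipid mixtures at 2 and 5 mM taurocholate, looking for the steep increase that marks carrier dependence. He should then repeat the inhibitor comparison with both, washing with 2 mM taurocholate buffer and reading 0.5% SDS lysates against matching standards (330/400 nm for pyrene, 470/530 nm for NBD).

A selective pyrene decrease would support specific inhibition and supply the effect and variance for choosing replicates. Two flat results would call for checking the BLT-1 stock and SR-BI expression. Two decreases would call for retesting without SR-BI.

Experience elsewhere is mixed, so he must establish the pattern in our cells. Keeping NBD as a passive reference also requires carrier, ezetimibe and transporter knockdown checks, since its uptake can drop with high-dose ezetimibe in Caco-2 and after SR-BI deletion in mouse macrophages.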